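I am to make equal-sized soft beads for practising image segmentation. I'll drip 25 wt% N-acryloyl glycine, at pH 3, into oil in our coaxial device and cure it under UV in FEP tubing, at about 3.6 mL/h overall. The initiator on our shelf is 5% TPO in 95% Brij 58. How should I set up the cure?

My instinct is to add plenty of initiator, which means choosing an excess without comparing anything gentler. Useful output often falls past an optimum, because the excess does something besides its intended job. Bacterial matings go this way: extra donors should deliver more DNA, but repeated mating can kill the recipients.

What else would my excess do? The powder is nearly all surfactant, and it passes through the nozzle before it sees light. Just 0.1 wt% can wreck uniformity, probably by lowering interfacial tension until the stream jets. I'd get undersized, mismatched beads from a recipe that looked fine as a film.

So I want the least powder that gels reliably, with concentration and exposure securing the cure. At 25 wt% monomer, 0.001 wt% suffices given about 20 minutes of UV. I'll disperse 10 mg in 10 g of water, use 10 mg of that per gram of aqueous phase, and illuminate 1.2 mL of tubing. If I see debris, I'll lengthen the exposure first.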